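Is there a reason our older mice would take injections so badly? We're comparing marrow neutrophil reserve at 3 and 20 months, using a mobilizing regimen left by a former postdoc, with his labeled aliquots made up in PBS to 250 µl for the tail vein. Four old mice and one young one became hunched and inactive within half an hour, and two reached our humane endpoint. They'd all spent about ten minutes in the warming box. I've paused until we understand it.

My best bet is overheating, compounded by a fast 250 µl bolus, since old mice tolerate both poorly. Measure the box at floor level and keep it around 30 to 32°C, or warm only the tail. Inject 100 to 125 µl slowly.

Next I'd suspect the aliquots, through a concentration error or endotoxin. Replace them with fresh, low-endotoxin stocks and verify the ingredients and doses. If they contain AMD3100, the usual 5 mg/kg is subcutaneous and can be acutely toxic intravenously. Dosing by weight also gives fat old mice more per lean gram. If he paired it with intravenous CXCL1, give the AMD3100 20 minutes earlier, as simultaneous dosing can kill mice. That risk may vary between labs, so check tolerance of the staggered schedule in your pilot.

With your vet, arrange necropsies if possible and pilot fresh PBS with tail-only warming, then fresh drug at a reduced dose, young mice first. Trouble only after drug points to dose, route or timing. Use the final procedure for both ages.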